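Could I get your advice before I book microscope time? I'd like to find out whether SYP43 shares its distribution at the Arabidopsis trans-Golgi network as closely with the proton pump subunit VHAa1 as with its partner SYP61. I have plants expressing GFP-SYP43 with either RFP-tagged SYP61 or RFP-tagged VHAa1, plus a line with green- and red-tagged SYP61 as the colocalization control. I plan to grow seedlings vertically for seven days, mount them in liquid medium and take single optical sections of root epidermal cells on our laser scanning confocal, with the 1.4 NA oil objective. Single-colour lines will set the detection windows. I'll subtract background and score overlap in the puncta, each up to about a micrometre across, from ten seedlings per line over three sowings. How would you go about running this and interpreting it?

All three proteins reside in the trans-Golgi network, so the comparison concerns their arrangement within a punctum. A 1.4 NA confocal resolves roughly 200 to 250 nm laterally and 600 to 800 nm axially at best. Each punctum is therefore only a few resolution elements wide and about one deep. Domains 100 to 200 nm apart, or stacked vertically, will largely merge, and that is a plausible scale for segregation in this tubular compartment. The two-colour SYP61 line shows what coincidence looks like, but cannot show that separation would be detected.

The mounting adds to this. Liquid medium keeps roots alive but mismatches the immersion oil, increasing blur with depth. It also leaves organelles moving, sometimes at a micrometre per second or more, so frame-sequential imaging could create false separation. Simultaneous acquisition largely removes that risk, with the single-colour lines checking bleed-through. Imaging the nearest epidermis promptly, under a supported coverslip, limits aberration, compression and hypoxia.

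The labels and processing are smaller concerns. Monomeric tags at modest expression should cause little clustering, acid-tolerant RFP in vacuoles can be masked out, and a fixed background subtraction rule avoids trimming dim puncta differently between lines. None of these precautions restores the missing resolution.

The likeliest result is high overlap for both pairs, close to the control, even if VHAa1 occupies a partly different domain. That would establish residence in the same organelles, but not equally close distributions. A clear deficit for VHAa1 would indicate coarse segregation or different organelle populations. For the intended question, use the confocal to screen lines, then book fast, simultaneous two-colour 3D super-resolution imaging, or use STED on fixed roots. Register the channels with beads, and compare within-punctum correlations and centroid distances against the two-colour SYP61 control, ideally including a pair known to be slightly offset.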